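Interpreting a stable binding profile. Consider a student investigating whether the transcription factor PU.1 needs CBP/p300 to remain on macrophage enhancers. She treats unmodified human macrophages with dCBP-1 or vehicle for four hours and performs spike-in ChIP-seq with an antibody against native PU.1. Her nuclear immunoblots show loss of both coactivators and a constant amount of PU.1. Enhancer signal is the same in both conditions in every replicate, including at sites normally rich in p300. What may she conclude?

An unchanged profile calls for caution when the immunoprecipitated protein comes from a doxycycline-inducible transgene. CBP/p300 degradation can raise the output of such a construct within hours, and the larger pool of protein may then sustain the signal although each molecule binds more weakly. Spike-in scaling leaves this distortion intact. In that setting, the investigator measures nuclear protein and, where necessary, gives each arm a different inducer dose to equalise it.

Here, PU.1 is made from its own gene. There is no construct to be stimulated and no inducer to adjust. A drug that acts on transcription can still alter an endogenous protein, so abundance deserves a check, and the student's immunoblots have supplied it.

She should therefore analyse the data conventionally, scaling by the spike-in and comparing enhancer signal between conditions across replicates. The result supports the plain interpretation that PU.1 largely remains on these enhancers without CBP/p300 for four hours. Her claim should keep to that interval, since the experiment tests neither prolonged depletion nor the initial establishment of binding.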